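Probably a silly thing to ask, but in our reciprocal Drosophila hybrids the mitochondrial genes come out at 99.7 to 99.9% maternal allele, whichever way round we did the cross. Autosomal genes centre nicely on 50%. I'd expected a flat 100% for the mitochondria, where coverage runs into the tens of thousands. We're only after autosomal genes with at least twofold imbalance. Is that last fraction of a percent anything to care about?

No, that's what clean maternal inheritance looks like in sequencing data. Base-calling, reverse transcription and PCR errors make a few reads resemble the paternal allele, and index hopping adds a few more if the reciprocal crosses shared a lane. Together they readily account for 0.1 to 0.3%, and deep coverage just makes that background visible.

A twofold imbalance is about 67:33, and background this small would move it by only around a tenth of a percentage point. Your mitochondrial counts also confirm the direction of each cross and show negligible mixing between reciprocals, while the autosomes centring on 50% argues against any substantial overall mapping bias. Report the figure as a quality check, leave the mitochondrial genes out of the imbalance tests, and carry on.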